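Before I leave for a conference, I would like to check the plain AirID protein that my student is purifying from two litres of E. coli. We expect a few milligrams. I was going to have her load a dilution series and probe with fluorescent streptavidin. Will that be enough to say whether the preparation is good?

You could end up throwing away milligrams of good protein. AirID purified on its own from bacteria has no detectable biotin signal even when it works.

Have her supply a target instead: an AviTag-bearing protein that carries no biotin yet and separates from AirID on the gel. She should react the two with ATP, biotin and magnesium, beside a tube lacking enzyme. Enzyme-dependent labelling of the target shows that the preparation is catalytically active. On that result, save it, and have her examine proximity labelling using a bait fusion and an established binding partner.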